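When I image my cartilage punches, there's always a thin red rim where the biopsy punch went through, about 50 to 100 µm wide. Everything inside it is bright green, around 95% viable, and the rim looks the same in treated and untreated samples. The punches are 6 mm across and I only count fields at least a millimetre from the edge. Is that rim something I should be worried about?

No, that rim is normal. A biopsy punch kills a narrow band of chondrocytes as it cuts, and 50 to 100 µm is typical. It's the same in both groups, the interior is 95% viable, and your fields are well clear of it, so carry on as you are.

Keep using sharp punches, since blunt ones widen the band, and state the 1 mm exclusion in your methods.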